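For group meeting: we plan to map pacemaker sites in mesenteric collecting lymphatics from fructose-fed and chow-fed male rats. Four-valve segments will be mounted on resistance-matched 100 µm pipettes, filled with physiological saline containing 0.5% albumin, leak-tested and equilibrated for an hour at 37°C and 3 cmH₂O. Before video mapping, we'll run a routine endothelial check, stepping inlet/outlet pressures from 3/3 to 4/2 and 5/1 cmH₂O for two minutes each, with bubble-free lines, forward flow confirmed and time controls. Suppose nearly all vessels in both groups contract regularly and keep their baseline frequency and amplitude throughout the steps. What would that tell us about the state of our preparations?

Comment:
We should first ask what these steps are meant to provoke. With matched pipettes, midpoint pressure stays near 3 cmH₂O while flow increases, so stretch changes little. The intended signal is shear acting on endothelium, which releases nitric oxide and other mediators that slow and weaken contractions. An unchanged trace would therefore be a missing response, and we couldn't count it as passing the check.

Could we simply have failed to deliver the stimulus? Confirmed forward flow and bubble-free lines exclude a blockage or a reversed vessel. The pipettes will consume part of the pressure difference, so actual shear is uncertain, but tips this wide should pass appreciable flow. Two minutes should reveal a prompt response, though it might miss a slow one, and our time controls cover drift. Fructose feeding could blunt nitric oxide signalling, but that wouldn't explain the chow-fed vessels.

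That leaves shared endothelial damage or a weak test for this particular vessel. Our picture of flow shutting down pumping fits the thoracic duct best, where the wall readily relaxes into a conduit. Mesenteric collectors are strong pumps and are less sensitive to imposed flow, so modest gradients may produce little change even with intact endothelium. Damage remains possible, because lymphatic muscle can beat regularly without a working lining. However, injuring nearly every vessel while preserving its seal and contractions seems less likely than using a stimulus that these vessels barely answer.

We would read the result as showing viable muscle and pacemaking, with endothelial function still unestablished, and we would go ahead with mapping without discarding vessels or claiming that diet spares the endothelium. Because endothelial mediators can influence pacing, we would add one acetylcholine challenge after each recording, looking for slowing or dilation, with the chow-fed vessels as our guide to preparation quality. We are confident that the flat response alone cannot grade the endothelium, and moderately confident that it will prove functional.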